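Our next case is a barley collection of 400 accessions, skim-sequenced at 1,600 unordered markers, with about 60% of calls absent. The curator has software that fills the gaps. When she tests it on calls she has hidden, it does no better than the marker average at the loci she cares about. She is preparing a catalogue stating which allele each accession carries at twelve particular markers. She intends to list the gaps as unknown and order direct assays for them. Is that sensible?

Yes, it is. You may remember that poor recovery can mislead us when sparse genotypes feed a genomic prediction of a trait. There, the model pools information over a great many markers, and random forest imputation can outperform mean filling despite recovering single calls badly. In that setting we judge the imputer by cross-validated trait prediction.

But look at what the curator is producing. Each catalogue entry is a claim about one accession at one marker. Nothing is pooled, and no trait is being predicted. Someone who requests seed for an allele needs that allele to be there. Genotype recovery is therefore exactly the thing to measure.

For each of her twelve markers, she takes the hidden calls and computes R² = 1 − sum((true − imputed)²)/sum((true − mean)²). A value near zero says that the filled values are no closer to the truth than the average is, and she should take that at face value. She publishes the observed calls, marks the others as unknown, and sends those samples for direct genotyping, just as she planned.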